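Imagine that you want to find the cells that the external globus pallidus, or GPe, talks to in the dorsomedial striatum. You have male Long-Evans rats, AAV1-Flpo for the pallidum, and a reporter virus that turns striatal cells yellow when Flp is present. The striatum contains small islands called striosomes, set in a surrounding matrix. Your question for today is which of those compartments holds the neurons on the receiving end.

Many of you would reject this experiment. AAV1 can move retrogradely, the striatum sends an enormous projection to GPe, and so you expect a map of that projection. But that predicts the wrong picture. FluoroGold from GPe labels the two compartments equally densely, whereas the viral design labels almost nothing outside matrix. What else favors matrix? GPe boutons do, by about five to one. We think the virus mostly steps forward across synapses, though nobody has excluded retrograde uptake that prefers matrix neurons.

Here is a working recipe, which has not been tested against rival ones. Inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL. Inject the striatal reporter one week later, and wait more than two weeks. Stain for mu-opioid receptor to reveal striosomes, then count cells in equal areas of striosome and adjacent matrix. Raw totals would favor matrix just because it is bigger.

Now for the part to underline. The pattern holds for this pathway in male rats at this titer, but findings vary from lab to lab, so test your own preparation first. Make one reference map of anterogradely labeled GPe boutons. Make another in separate rats, with 5% FluoroGold at your Flpo coordinates at least four days before perfusion. Then run controls without Flpo, adding a constitutive red reporter in the same capsid as your yellow one. Yellow cells there reveal leak, and uneven red labeling reveals regional bias.

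Confirm important connections by optogenetic recording. That demonstrates input, although neither recording nor your maps tell you how the virus arrived. And pick another design if both routes predict one distribution, or if a few retrograde cells could create your answer, as when asking whether recipients project back to GPe.

Today's question has neither difficulty. So if the pilot fails, map the input by other means. If your cells follow boutons rather than FluoroGold and your controls are clean, run the experiment and call them putative recipients.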